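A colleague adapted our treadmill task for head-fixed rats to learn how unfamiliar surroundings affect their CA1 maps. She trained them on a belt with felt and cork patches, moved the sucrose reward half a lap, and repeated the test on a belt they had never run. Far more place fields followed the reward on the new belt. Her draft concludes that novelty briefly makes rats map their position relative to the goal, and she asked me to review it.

Neither "novelty" nor "briefly" is supported yet. The new belt was also the rats' second environment with the same task. In mice, CA1 can become mostly goal-referenced in a second environment and stay that way once it is familiar. Your comparison cannot separate novelty from order.

The essential addition is another test. Train with a fixed reward on the second belt until its lap count matches the first. Then record about 100 laps, move the reward half a belt, and record 100 more. For each rat, report the fractions of retained fields that stayed, followed the reward, or did neither. A return toward your original baseline supports novelty, while a lasting bias supports history.

Retest control rats kept on the first belt, since time and repeated reward moves could also contribute. Counterbalance belt order in the next cohort.

Please treat the outcome as open. Evidence for persistence is thin and comes from mice on tactile belts. Labs disagree for unknown reasons, and spatial coding can survive in virtual reality, so your rats need their own check.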